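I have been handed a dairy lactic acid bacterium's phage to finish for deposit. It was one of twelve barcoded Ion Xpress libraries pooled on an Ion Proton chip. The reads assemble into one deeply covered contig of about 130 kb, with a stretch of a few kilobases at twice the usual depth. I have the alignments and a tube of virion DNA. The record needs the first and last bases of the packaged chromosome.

Most people would find the two positions where read edges stack up and enter those. But that tells me where library fragments end. If terminal DNA was lost, the stack and the coverage step would shift inward together, and another library could repeat the shift. With this chemistry, one end can be right while the other falls roughly 75 bp short. I need a measurement that bypasses the library.

First I will confirm that reads bridge the contig ends, since direct terminal repeats usually collapse into an arbitrarily cut circle. I will also check base composition at read starts for sequence bias.

At each base, I will divide mean coverage over the next 100 bp by that over the previous 100 bp. I want a local maximum above 1.8 followed by a minimum below 1/1.8, each with one window exceeding 1.8 times the genome mean. The strongest read-edge peaks near these boundaries become my candidates.

The deciding step is direct Sanger sequencing of virion DNA. For each end, I will place an outward-facing primer inside the repeat, 150–250 bp from the candidate, and read well beyond the prediction. One repeat copy runs out while the other continues, so the signal should roughly halve, with an extra, untemplated A. The base before that A is the terminus. Once I have both, I can recalculate the repeat length.

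If we must deposit sooner, I will call both positions approximate, say that either could lie roughly 75 bp further out, and give the length as a likely minimum. That figure rests on little evidence and the cause is unknown, so I cannot add it as a correction or treat it as a ceiling. Peak width gives me no error bar either. A close relative's verified ends could flag a shortfall, but I am ordering both primers today.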